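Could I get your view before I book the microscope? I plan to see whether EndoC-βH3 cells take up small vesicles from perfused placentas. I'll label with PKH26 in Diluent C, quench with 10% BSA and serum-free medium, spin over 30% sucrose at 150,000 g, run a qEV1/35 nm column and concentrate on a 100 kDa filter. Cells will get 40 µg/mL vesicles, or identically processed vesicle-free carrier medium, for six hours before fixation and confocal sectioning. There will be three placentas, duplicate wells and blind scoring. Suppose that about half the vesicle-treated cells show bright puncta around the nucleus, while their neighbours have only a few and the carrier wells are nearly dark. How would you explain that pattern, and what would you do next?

The detail I notice is the PKH26, which can form vesicle-sized aggregates that cells swallow. But your carrier goes through the same dye, quench, sucrose and column, with no vesicles to soak up the label, so surviving dye particles should light up those wells too. They are nearly dark, which makes aggregates an unlikely explanation. Labelling might enlarge the vesicles somewhat, but neighbouring cells meet the same preparation, so that would not explain why one is bright and the next dim.

I'd read this as real uptake that varies between cells. Six hours is enough for endocytosed material to collect in late endosomes and lysosomes around the nucleus, and differences in endocytic activity, cell cycle or maturation could produce the split.

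Go ahead and book the microscope. Take z-stacks with a surface marker, and measure intensity per cell for each placenta to see whether there are two populations or a continuum. Then add LysoTracker in live cells to identify the compartment, and run a time course to see whether the dim cells catch up.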